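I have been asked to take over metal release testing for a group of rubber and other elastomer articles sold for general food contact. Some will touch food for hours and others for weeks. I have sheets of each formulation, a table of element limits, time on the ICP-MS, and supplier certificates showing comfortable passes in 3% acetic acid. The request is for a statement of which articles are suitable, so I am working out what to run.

General food contact includes dairy and alcohol, and those certificates only support acidic, aqueous foods. Their wide margins do not reassure me. An elastomer's lead release can be a hundredfold higher in 50% ethanol, and nickel can show up there when acid finds none. Acid usually wins for zinc and aluminium, and sometimes for lead. So the essential decision is to put every formulation in both liquids and judge each element on whichever reads higher. I can skip water and 10% ethanol, which generally extract less.

Separate replicate pieces will go into polypropylene tubes with 2 mL of liquid per cm², cut edges included. At 40 °C, articles used for up to a day get 24 hours, and the rest get ten days. I cannot project from day one, when lead may still be invisible in ethanol.

Each liquid needs blanks taken through incubation and preparation, and its own quantification limits. Otherwise dirty ethanol could pass for a real effect. I will weigh blotted pieces beforehand and after one and ten days, watching for a big gain that falls back, which hints at degradation. Slight swelling would not mean slight release.

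After recovering the liquids, I will spike them with ruthenium and dilute tenfold in 3.5% nitric acid. Ninety minutes of sonication at 70 °C drives off the ethanol. Then I restore the volume, measure, and correct dilution errors from the ruthenium.

Each element's higher value goes against its limit, and close calls get repeated. Where I know the real geometry, concentration in use is the measured value × (area/volume in use) ÷ (area/volume in the test).

My statement will exclude oils and stronger alcohol. Too few formulations have been examined to predict by polymer type, and ethanol is an uncertain stand-in for milk, so I will check any costly failure in the real food.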